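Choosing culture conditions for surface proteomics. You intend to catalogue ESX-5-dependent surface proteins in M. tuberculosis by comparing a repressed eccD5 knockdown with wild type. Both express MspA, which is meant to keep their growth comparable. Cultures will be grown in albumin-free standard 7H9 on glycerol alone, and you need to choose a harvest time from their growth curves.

Change the medium before choosing a time. Standard 7H9 levels of either zinc or copper inhibit this porin-bearing knockdown, though iron does not. It lags even unrepressed, while wild type with MspA grows normally, so protein differences could reflect metal toxicity. Dropping only copper leaves inhibitory zinc behind. Mix the base without zinc, copper, ferric ammonium citrate or sodium citrate, and add 0.5% glycerol and 0.01% tyloxapol. Grow all cultures in it, including an unrepressed knockdown, and harvest at matched growth phase, timed from the slower wild-type curve in that medium.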